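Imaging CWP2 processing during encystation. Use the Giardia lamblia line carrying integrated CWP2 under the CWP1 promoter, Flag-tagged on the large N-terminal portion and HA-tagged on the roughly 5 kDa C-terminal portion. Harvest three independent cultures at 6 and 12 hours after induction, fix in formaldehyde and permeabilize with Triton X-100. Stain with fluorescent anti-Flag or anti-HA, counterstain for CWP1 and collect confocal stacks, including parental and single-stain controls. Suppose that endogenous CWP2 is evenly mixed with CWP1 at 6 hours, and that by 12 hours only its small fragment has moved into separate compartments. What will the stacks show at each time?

The reporter should follow endogenous CWP2, with both tags overlapping CWP1 early and only HA separating later. This would fail if the tags themselves directed sorting, which is most conceivable for HA on a fragment of just 5 kDa. However, Flag and HA are only eight and nine residues long, neither is a recognized sorting signal, and neither tends to self-associate. They are unlikely to override the interactions that partition cyst wall proteins, and the separation here already occurs in untagged CWP2.

The straightforward expectation holds. At 6 hours, Flag and HA will each overlap CWP1 in the encystation-specific vesicles. At 12 hours, Flag will still coincide with CWP1, while HA will mark separate compartments containing little or no CWP1. Because the tags are stained separately, CWP1 provides the common reference. Some cells will lag and retain overlap, since encystation is not fully synchronous, but all three cultures should show the same shift. Parental cells will show CWP1 with only background tag staining.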